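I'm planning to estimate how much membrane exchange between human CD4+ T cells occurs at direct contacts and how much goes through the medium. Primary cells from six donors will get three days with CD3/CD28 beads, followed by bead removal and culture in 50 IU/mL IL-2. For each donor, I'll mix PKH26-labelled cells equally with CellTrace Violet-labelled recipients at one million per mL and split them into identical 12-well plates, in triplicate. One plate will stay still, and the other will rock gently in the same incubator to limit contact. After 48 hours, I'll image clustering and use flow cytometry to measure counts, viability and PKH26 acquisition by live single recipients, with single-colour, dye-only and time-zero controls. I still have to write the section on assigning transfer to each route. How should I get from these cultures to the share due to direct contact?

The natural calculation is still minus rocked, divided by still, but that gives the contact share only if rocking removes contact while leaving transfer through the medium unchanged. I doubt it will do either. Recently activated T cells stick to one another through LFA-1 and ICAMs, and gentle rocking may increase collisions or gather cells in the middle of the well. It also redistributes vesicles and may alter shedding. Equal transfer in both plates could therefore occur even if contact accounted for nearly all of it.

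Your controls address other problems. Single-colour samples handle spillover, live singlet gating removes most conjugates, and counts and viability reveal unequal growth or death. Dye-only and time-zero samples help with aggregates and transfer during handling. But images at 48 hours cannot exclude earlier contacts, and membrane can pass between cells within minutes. A large difference could mislead too, if rocking changes the cells themselves. What keeps them activated once the beads are removed? Added IL-2 helps, but so may the signals they exchange within clusters. Two days of disrupted clustering could leave them with less CD25 and ICAM-1, and less inclined to exchange membrane by any route, while counts and viability look normal. Your calculation would assign all of that to direct contact.

Findings on agitation vary between labs, so measure the surface intensity of both markers when you split the cultures and again in each plate at 48 hours. Then calculate the fractional reduction in background-subtracted mean PKH26 per recipient within each donor, and give the interval across all six.

I would name that quantity the reduction in transfer with rocking. Only if clustering falls while the markers stay level would I read it as a rough guide to contact dependence, still subject to collisions and mixing. If the markers fall, report a combined effect of motion, contact and activation, and assign no share to either route.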